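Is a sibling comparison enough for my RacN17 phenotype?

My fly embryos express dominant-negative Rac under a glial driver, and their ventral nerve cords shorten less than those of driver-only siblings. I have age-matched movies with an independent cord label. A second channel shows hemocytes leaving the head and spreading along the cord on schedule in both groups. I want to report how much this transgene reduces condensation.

Best answer: Yes, it is. RacN17 gives a misleading measure of hemocyte dependence when it strands hemocytes in the head, where continued collagen IV deposition appears to cause extra damage. That question calls for eliminating the cells. Your transgene is in glia and your hemocytes disperse normally, so there is no stranded collagen source.

For each embryo, divide the length lost by the starting length to obtain S, using the same age window. Report 1 − S(RacN17)/S(sibling), with its uncertainty, as the reduction caused by glial expression of the transgene.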